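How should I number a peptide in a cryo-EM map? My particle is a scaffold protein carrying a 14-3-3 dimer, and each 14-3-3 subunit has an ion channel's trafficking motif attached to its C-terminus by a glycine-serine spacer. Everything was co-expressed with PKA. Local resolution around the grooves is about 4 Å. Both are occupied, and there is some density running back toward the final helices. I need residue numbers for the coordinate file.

Most people would dock a crystal structure and keep its peptide numbering. At your resolution, that can fit nicely with the wrong residue and the wrong direction. A spacer serine with arginines two or three positions after it may be phosphorylated by PKA and bind in reverse, placing a residue about five positions early in the pocket.

Fit only the folded domains first, and list all tail serines and threonines. Measure from each subunit's conserved C-terminal tryptophan to the bound residue, alpha carbon to alpha carbon. Discard pairings that exceed about 3.5 Å times their separation in sequence. Proximity alone will not eliminate the intended site, because its tether may loop.

Your connecting density is the best evidence. Count how many residues it holds and see which end of the groove it enters. If it is continuous yet too short for the intended site, suspect the spacer. Refine the remaining candidates in both directions with identical settings, treating the grooves independently, and compare connectivity and geometry. Without a clear winner, deposit backbone and phosphate and state the uncertainty.

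The precedent is slim and crystallographic. To check your own sample, swap the spacer serines for glycines and compare maps.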